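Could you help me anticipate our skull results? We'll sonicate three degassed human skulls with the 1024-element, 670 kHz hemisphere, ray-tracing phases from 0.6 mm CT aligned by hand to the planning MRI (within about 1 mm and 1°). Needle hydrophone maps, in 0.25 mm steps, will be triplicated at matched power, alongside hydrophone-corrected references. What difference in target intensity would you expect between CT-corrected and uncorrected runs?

It helps to follow the skull through the day. It leaves degassing with its pores full of water, is lifted out and mounted, and then sits in the tank through hours of mapping. If it drains during a transfer, air can enter the diploë and scatter sound in a way that no phase correction repairs. However, fine pores hold their water through brief handling, and degassed tank water tends to dissolve small bubbles. Short bursts at hydrophone-safe power barely warm the bone, so it should be in essentially the same state for corrected and uncorrected runs.

The other concern is whether each ray meets the bone your hand alignment says it will. A 1 mm error sounds large beside the 2.2 mm wavelength in water, but the correction depends mainly on the thickness and sound speed of the bone crossed. Each extra millimetre of bone shifts the phase by roughly 60 to 80°. Your translation and rotation together move the entry point by about 1 to 2 mm, over which thickness usually changes by a few tenths of a millimetre at most. That gives errors of roughly 10 to 20°, costing about a tenth of the intensity or less. Erasing the benefit would take random errors nearer 50°.

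Without correction, the wave crosses bone whose thickness varies by millimetres across the aperture, so the contributions partly cancel at the target. Ray tracing removes much of this spread, although it misses internal reflections and only approximates the sound speed.

I would expect CT correction to give roughly twice the uncorrected target intensity, plausibly 1.5 to 3 times depending on the skull, which is about 1.2 to 1.7 times the pressure. The focus should be tighter and closer to the target, with the largest gain in the most irregular skull. As a rough guide, expect 60 to 80% of the hydrophone-corrected intensity with CT phases and 25 to 45% without correction.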